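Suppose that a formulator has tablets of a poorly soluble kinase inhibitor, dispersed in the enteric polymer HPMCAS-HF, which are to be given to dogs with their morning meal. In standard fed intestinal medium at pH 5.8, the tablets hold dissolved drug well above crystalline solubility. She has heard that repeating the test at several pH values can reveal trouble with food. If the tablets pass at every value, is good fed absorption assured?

No. A pH series can expose a weakness that the standard test misses, but its ability to predict fed exposure is unproven. It is worth running because an enteric dispersion can supersaturate at pH 5.8 yet reach only about crystalline solubility at pH 5.0–5.5.

First measure crystalline solubility, Cs, by stirring excess crystals in each medium for 48 hours at 37 °C and ultracentrifuging. Load drug at about twice Cs into FeSSIF V2, using paddles at 37 °C and 75 rpm. Test the tablets and crystalline drug at pH 5.0 and 5.8, and express dissolved concentration, C, as S = C/Cs. Compare both the release rate and the plateau. A plateau near S = 1 means that the solubility advantage is gone.

If only the dispersion drops, add pH 5.5 and 6.0, examine the residue for crystals, and give priority to fed and fasted dosing in dogs with matched dosage forms. If it holds up, test prolonged, gently stirred gastric exposure next, since food might keep a tablet in the stomach long enough to gel or crystallize.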